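Read a light-based assay too quickly, and you'll credit the whole glow to your tagged protein. Yet when that protein is packed in delivery particles, untagged particles can glow too, possibly because their own proteins weakly activate the detection enzyme. A buffer blank misses this, so scarce cargo is badly overestimated. Whenever a blank omits the packaging, the contents get credit for what the packaging does. Now try a plant problem.

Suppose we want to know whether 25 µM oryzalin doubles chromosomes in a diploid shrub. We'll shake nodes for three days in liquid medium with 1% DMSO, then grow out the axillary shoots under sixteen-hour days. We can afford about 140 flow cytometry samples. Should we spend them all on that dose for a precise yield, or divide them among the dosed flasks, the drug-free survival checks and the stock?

Counting only dosed shoots assumes that the delivery contributes nothing. The drug is our tag, the shaken solvent bath is our particle, and anything the bath does will inflate oryzalin's score. We might endorse a dose that does nothing.

And the bath can contribute. Axillary shoots from diploid nodes shaken with solvent alone can be tetraploid, or mixoploid, with cells of differing ploidy. This is known from just one shrub species, and stress is only a possible explanation, but it could account for a yield of a few percent.

So divide the samples. Give the drug-free flasks identical solvent, shaking and subculturing. Screen about sixty shoots from each group, one per node, and use the remainder to check the stock. Credit oryzalin only with the yield above that control.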